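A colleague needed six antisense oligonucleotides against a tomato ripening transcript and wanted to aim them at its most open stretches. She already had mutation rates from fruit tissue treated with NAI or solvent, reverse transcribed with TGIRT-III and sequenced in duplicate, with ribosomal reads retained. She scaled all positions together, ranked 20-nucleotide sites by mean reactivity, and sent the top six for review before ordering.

Rank the sites again with adenines excluded before ordering anything. With NAI and TGIRT-III, adenine can gain fewer mutations than any other base, despite responding strongly in other SHAPE protocols. Her shared scale may therefore have pushed open, adenine-rich targets off the shortlist.

The evidence for this weakness is narrow, so she should measure it in her own libraries. At positions with at least 1,000 reads in both samples, she should subtract the solvent rate from the NAI rate, then divide adenine's mean increase by that of the other bases. A ratio well below one in both replicates calls for a look at accessible, unpaired ribosomal positions. Weak adenines there implicate the assay.

If paired and unpaired ribosomal adenines remain distinguishable, she can try scaling each base separately, keeping this untested correction only if it better matches the known structure. Otherwise, she should score sites on C, G and U alone. A site with few of those bases should be marked as uncertain, because its quiet adenines do not show that it is closed.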